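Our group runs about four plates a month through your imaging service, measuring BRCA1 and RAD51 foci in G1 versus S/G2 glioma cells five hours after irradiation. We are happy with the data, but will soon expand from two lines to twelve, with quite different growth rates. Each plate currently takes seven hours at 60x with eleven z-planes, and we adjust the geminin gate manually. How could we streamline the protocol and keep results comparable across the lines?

The biggest saving should come from lighter imaging, since twelve lines would otherwise take about 170 hours a month. We would try a 40x high-NA objective with five planes about 1 µm apart, capturing DAPI and geminin in just one plane. Each field covers over twice the area, so two to three hours per plate is a reasonable target.

Test this first by dropping planes from your existing stacks, then image one plate both ways. Accept the change if the irradiation response and phase differences hold within your usual replicate variation. If small BRCA1 foci merge, keep 60x with fewer planes. Either way, stop acquiring at a set count, such as 200 to 300 nuclei per phase per condition.

To replace manual gating, fit two populations to log nuclear geminin intensity for each line on each plate, using its unirradiated wells, and apply that threshold to the matching irradiated wells. Check it against DNA content and review only poor fits. A single shared threshold would mislead, because expression and ploidy vary between glioma lines.

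For growth differences, run one seeding pilot so that every line is 50 to 70% confluent at irradiation. Include a 30-minute EdU pulse to validate the gate, and Ki-67 for slow lines, whose geminin-negative population may contain many quiescent cells. Those lines may need extra wells to supply enough S/G2 nuclei. Keep the dose and five-hour recovery constant. If a line shows unusually many G1 foci, cells irradiated in G2/M may have divided into that gate. Check whether the excess disappears with nocodazole present from an hour before irradiation until fixation.

Put one of your current lines on every plate as a reference, reserve single antibody lots, and spread each line's three biological repeats across different plates and days. Report foci per nucleus within each phase, both raw and with the matched baseline subtracted, and account for DNA content when comparing lines of different ploidy. Adding the new lines in two batches will let you catch segmentation problems early.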